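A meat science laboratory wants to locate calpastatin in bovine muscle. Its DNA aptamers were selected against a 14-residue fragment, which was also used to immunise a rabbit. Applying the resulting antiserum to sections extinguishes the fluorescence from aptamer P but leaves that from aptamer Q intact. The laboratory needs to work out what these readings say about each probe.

Begin with how the reagents arose. The rabbit made antibodies to whichever residues were immunogenic, possibly neglecting stretches resembling its own protein. The aptamers faced no such restriction. Since seven or eight residues can form an epitope, the two processes could have settled on different halves of the fragment.

It follows that Q would stain through the block whether it bound an uncovered half or another molecule. Extra antiserum cannot distinguish these cases, because it contains the same specificities. Nor can staining patterns, which depend on epitope exposure, although convergence after heat retrieval is worth checking.

The uncovered-site explanation does make two testable predictions.

The first is that peptide can bridge antibody and Q. Load protein A beads with the antiserum, wash and divide them. Expose one portion to 3 µM peptide for an hour, and wash both three times. Add 1 µM Q for an hour, treating P identically in separate tubes. Wash three times, strip with 0.15 M NaOH, and neutralise with equimolar HCl. Measure replicates against a real-time PCR standard curve.

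Beads lacking peptide recover background copies, B. Loaded beads recover B plus peptide-dependent copies, S. Thus enrichment = (B + S)/B. P should give about one, and a bridging Q clearly more, although no threshold is established. Pre-immune beads reveal whether peptide merely sticks.

The second prediction is that soluble calpastatin will divert Q from muscle. Pre-incubate 250 nM Q with 12.5 µM recombinant protein and apply the whole mixture. Fluorescence should decline, while an unrelated aptamer's should not, which controls for general DNA binding. Q should also pull down calpastatin from homogenate, as judged by an antibody blot.

If both predictions hold, retain Q as consistent with binding an uncovered epitope. If they fail with valid controls, another molecule becomes likelier. Until then, specificity is unresolved. Evidence on how often coverage is incomplete is thin, and these tests neither map sites nor exclude further targets. Knockout tissue, where obtainable, is stronger evidence.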